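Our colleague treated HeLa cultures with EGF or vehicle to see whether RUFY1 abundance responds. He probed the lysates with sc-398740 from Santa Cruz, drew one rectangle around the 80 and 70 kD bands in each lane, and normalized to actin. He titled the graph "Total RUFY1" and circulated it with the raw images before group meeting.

The rectangles need redrawing. RUFY1 does have isoforms at both sizes, but the lower band this antibody detects in HeLa persists when RUFY1 is knocked down. Its position alone cannot establish that it is the short isoform.

Including it could hide much of an EGF response. If that band is constant and supplies half the vehicle signal, a real doubling will read as 1.5-fold.

He should enclose just the 80 kD band and place the background box clear of both bands. With bright bands on a dark image, signal is area × (band mean − background mean). He should divide this by actin, then by the average normalized vehicle value from that membrane. Bands that touch call for a longer gel run.

The title should become "Long-isoform RUFY1", because a total needs an antibody validated for both forms.

Support for this band assignment is narrow, and a little short isoform could lie under the cross-reacting protein. He can test his vial with an siRNA against all isoforms, which should sharply reduce the signal in the new box.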